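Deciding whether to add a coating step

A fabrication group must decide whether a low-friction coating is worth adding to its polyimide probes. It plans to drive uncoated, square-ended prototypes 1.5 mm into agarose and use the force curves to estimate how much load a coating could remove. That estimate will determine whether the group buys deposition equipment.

The estimate is unsound if all the force gained after puncture is assigned to drag along a lengthening shaft. At this depth in agarose, square ends open conical cracks and penetrate poorly, yet require about tenfold more force than sharp, thin tips. The latter cut straight cracks under an almost constant load. A change of outline should therefore be tried before a coating is costed.

Make prototypes 25.4 µm thick with tips of 15–45°. Agreement between laboratories is incomplete, so confirm their behavior locally. Record several insertion and withdrawal cycles in fresh gel at the intended depth and speed. Film further cycles with DiI at 2 mg/mL in ethanol, retaining the images only when the forces agree with unstained runs. Refine any tip that still forms cones.

Images cannot apportion the load, and an easy withdrawal does not exclude friction during entry. If withdrawal requires substantial tension, or force rises without cones, test a lubricated probe and image it too. Base the purchase on the force reduction measured with the improved tip.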